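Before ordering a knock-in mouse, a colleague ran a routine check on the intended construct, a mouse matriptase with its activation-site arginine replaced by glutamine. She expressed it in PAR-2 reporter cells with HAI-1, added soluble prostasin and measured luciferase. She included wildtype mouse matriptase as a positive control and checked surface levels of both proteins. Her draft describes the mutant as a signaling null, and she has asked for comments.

This assay cannot establish a null. Zymogen-locked matriptase can ignore soluble prostasin yet signal about as well as wildtype with the membrane-anchored enzyme, and neither of her controls would expose that. She should repeat the experiment by cotransfecting active, full-length prostasin, holding HAI-1 constant and adding no protein. She should include catalytically dead versions of both proteases and normalize to no-matriptase wells for each prostasin condition. The format effect is known from one overexpressed mutant, so she needs to test her own construct this way before ordering the mouse.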